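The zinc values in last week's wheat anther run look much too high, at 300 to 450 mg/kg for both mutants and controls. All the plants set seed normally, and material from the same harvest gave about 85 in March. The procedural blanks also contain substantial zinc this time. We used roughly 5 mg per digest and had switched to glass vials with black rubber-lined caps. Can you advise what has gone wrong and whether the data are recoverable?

The rubber cap liners are by far the likeliest source. Rubber is commonly vulcanised with zinc oxide, which acid and its fumes readily extract. At 85 mg/kg, a 5 mg sample holds only about 0.4 µg of zinc, so an extra 1 to 2 µg per vial would explain your results. The high blanks, March values and normal seed set all point to contamination. Unwashed glass is the next candidate, followed by a contaminated batch of acid or water.

To tell them apart, run triplicate blanks through the usual heating in your old vessels, in the glass vials with PTFE covers, and in the glass vials with rubber caps. Measure the diluted acid directly as well. Zinc only with rubber identifies the caps, zinc in both glass sets implicates the vials, and zinc everywhere suggests reagents or instrument carryover.

The zinc data are probably not recoverable. Leaching varies from cap to cap and contributes roughly three to four times the true signal, so blank subtraction could easily hide or create a genotype difference. If you have several closely agreeing blanks, subtract them as µg per vessel before dividing by sample mass, but treat the result as a rough guide. Rerunning the same digests will not help, because the zinc is already in them. Other elements may be usable if their blanks and reference recoveries are good.

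Redigest leftover material in PFA vessels or, for gentle block digestion, polypropylene tubes with unlined caps. Soak them overnight in 10% nitric acid, rinse with ultrapure water, and use trace-metal grade acid. Pool to 10 to 20 mg if you can, or keep the final volume small. Include at least three blanks, a certified plant reference at a similar mass, and some of the March material.

Before committing scarce anthers, run blanks and reference alone, aiming for blanks below about 20 ng zinc, or 5% of the sample. Keep gloves away from the inside of caps, as they also shed zinc.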